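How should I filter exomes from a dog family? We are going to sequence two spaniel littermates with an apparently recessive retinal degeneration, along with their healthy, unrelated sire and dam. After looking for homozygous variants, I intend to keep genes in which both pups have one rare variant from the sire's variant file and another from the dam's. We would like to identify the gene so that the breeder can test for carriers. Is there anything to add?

A variant file is produced by software that decides, site by site, whether an animal's reads justify a call. It can list an allele correctly in both pups and omit it in the parent who transmitted it, perhaps through trouble with a neighboring run of one base. If that allele is causal, your rule deletes the right gene without warning. This happens in human exomes, though I couldn't tell you how often to expect it with a canine pipeline.

Reordering the search protects you regardless of why a parental call is missing:

1. Using only the pups, collect genes with two or more shared heterozygous variants at an allele frequency below 0.01. Allow splice-region changes and genes with no disease record.
2. Then label each variant as called in the sire, the dam, both or neither. Retain pairs with a "neither".
3. At those sites, open both parents' alignments, where the unlisted allele may be visible.
4. Establish segregation by Sanger sequencing, and examine RNA if you suspect altered splicing.

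Build your shortlist from the two pups, and base the carrier test on a confirmed pair.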